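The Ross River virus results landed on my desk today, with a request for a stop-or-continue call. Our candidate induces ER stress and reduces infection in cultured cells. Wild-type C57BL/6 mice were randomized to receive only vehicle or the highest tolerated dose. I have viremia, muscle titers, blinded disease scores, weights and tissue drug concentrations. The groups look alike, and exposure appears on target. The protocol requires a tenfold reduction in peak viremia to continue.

My first question is whether these animals could have responded. A drug acting on the host can fail misleadingly in mice without interferon receptors, since even an ER stress mechanism may need that signaling. With AG129 mice, I would compare the drug in their macrophages and wild-type macrophages before making any call.

These animals are wild-type, though, and received no receptor-blocking antibody or other immunosuppression. Their interferon signaling is intact. There is no deficient strain to compare, so I will assess the experiment in the ordinary way.

First, I will verify that the controls developed the expected infection, with titers far enough above the detection limit to show a tenfold fall. I will also account for every randomized animal.

Second, I will check dosing records and confirm that unbound drug concentrations covered the active range while virus was replicating.

Third, I will subtract the treated group's mean log10 peak titer from the vehicle group's mean and calculate a 95% confidence interval. Our requirement corresponds to a difference of 1. The interval matters because a nonsignificant result alone could simply reflect noisy data.

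Fourth, I will examine muscle titers, disease scores and weights, allowing for repeated measurements on the same mouse. I will report any demonstrated toxicity or significant worsening, but will not call a small, uncertain difference harmful.

Finally, I will apply the protocol. If infection and exposure check out and the entire interval lies below 1, I will recommend stopping this candidate for Ross River virus. If the interval spans both zero and 1, I will say that the experiment was too imprecise to decide. A precise negative result in these mice is a sound reason to stop, and I need no additional macrophage work to sign off on it.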